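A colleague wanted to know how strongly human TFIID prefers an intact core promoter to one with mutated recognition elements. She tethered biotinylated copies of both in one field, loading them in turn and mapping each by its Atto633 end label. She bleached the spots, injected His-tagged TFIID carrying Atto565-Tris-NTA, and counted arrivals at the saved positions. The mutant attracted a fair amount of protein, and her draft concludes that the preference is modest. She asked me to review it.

Most people would first subtract the binding seen at empty positions. That misses anything attracted by the mapping dye, which sits exactly where the DNA does. Atto633 has been reported to interact with Atto565-Tris-NTA, and such events would make her templates look more alike. Bleaching leaves remnants attached that may still stick.

I recommend cutting the dye off. She should remake both templates with an NdeI site about six bases from the labeled primer's 5′ end, confirming that each is cut only once and keeps the whole TFIID footprint with flanking DNA. After mapping DNA and fiducial beads under gentle illumination, she should digest in the dark without moving the stage. She can then wash, reimage, correct drift, discard spots that still glow, and add TFIID. Staining a spare digested chamber will confirm that the DNA stays tethered.

The reported interaction is qualitative, and its persistence after bleaching is unproven. She should therefore compare cut and uncut mutant DNA, using labeled TFIID and free label separately. If cutting changes nothing, she can skip it. Weak discrimination that survives removal may be real.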